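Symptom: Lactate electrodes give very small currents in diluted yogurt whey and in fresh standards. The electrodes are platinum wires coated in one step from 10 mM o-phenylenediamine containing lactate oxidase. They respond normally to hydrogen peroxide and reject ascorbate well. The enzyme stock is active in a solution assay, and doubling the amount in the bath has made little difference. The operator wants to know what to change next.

Likely cause: The film may have captured too little active enzyme. Good ascorbate rejection shows only that it sealed. With glucose oxidase, dilute monomer can reduce sensitivity by tens of times while leaving the barrier intact, despite the higher enzyme-to-monomer ratio.

Remedy: Test the monomer concentration before spending more enzyme.

1. Coat several wires each at 300, 100 and 10 mM, holding enzyme and deposition conditions constant. Results are inconsistent across laboratories, and lactate oxidase may differ, so let this series establish the direction.
2. Calibrate toward saturation and fit current density to J = Jmax/(1 + KM/[lactate]). Low Jmax suggests little active enzyme, whereas high KM suggests restricted access.
3. Divide each lactate slope by that wire's peroxide slope. A ratio that rises with monomer concentration supports the diagnosis.
4. Keep the recipe with the lowest ascorbate-to-lactate current ratio at sample concentrations, then see whether less enzyme will do.

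If concentrated monomer does not help, try crosslinking the enzyme onto a finished film.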